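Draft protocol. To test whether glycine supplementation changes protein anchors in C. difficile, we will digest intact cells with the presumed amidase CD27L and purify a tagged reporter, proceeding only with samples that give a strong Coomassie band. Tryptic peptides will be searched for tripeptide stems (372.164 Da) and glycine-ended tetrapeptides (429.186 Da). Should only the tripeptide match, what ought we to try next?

Comments. Poor release is the obvious suspect, but your Coomassie requirement ensures ample protein.

More important, identities here rest on a short list of sizes, and an unlisted relative that coincides with one entry will make the list seem sound. Pulsed-field gels deceive in this way when an opened circular plasmid hides in a linear plasmid's band.

Your tripeptide match could conceal a tetrapeptide lacking its first alanine. Glycine-ended stems shortened likewise would be missed, and you would wrongly conclude that they were absent. Despite the enzyme's annotation, this preparation can give stems starting at D-Glu, by a route not yet established. The matched stem most likely ends in alanine.

1. Search again with L-Ala (71.037 Da) removed from each candidate, including either or both stems of dimers.
2. Extract the glycine form at 358.149 Da and the alanine-free, two-residue form at 301.127 Da.
3. Check the 372.164 Da form for Glu loss with alanine retained, and for loss of 89.048 Da.
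4. Require several consistent fragments before comparing media.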